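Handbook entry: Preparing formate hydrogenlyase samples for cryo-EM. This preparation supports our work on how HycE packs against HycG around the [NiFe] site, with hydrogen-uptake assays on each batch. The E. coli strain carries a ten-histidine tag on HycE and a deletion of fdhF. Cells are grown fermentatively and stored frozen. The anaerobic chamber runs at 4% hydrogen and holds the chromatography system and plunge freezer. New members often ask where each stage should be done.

A cryo-EM map shows whatever survives purification, and the atmosphere affects both the cofactors and the subunits that survive. Under hydrogen, this complex stays active but loses nearly all its FdhF, so projects on FdhF contacts purify it in air. Our strain makes no FdhF, which leaves none to lose. Use the chamber as usual.

1. Degas all buffers and equilibrate them in the chamber. Keep the sample anaerobic throughout, because air lowers hydrogen uptake roughly 20-fold and appears to damage the very site we want to see.
2. Lyse 10–20 g of cells in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. Sonication and pressure are both suitable, so use whichever better excludes oxygen.
3. Spin at 4,000g for 15 minutes to remove debris, then at 100,000g for one hour to collect membranes. Use sealed tubes whenever the sample leaves the chamber.
4. Extract with 0.5% LMNG for one hour to release the complex, and remove insoluble material. Include 0.005% LMNG in later buffers to keep the membrane subunits soluble.
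5. Load and wash the nickel resin with 50 mM imidazole to limit nonspecific binding. Expect tagged HycE to elute at about 70–300 mM.
6. Gel-filter without imidazole. Collect the earlier of the two main species, because the later lacks HycC and HycD.
7. Check the Hyc subunits on a gel and assay hydrogen uptake, since composition and activity need separate tests. No FdhF band is expected at 80 kDa.
8. Freeze grids inside the chamber so that the active site remains protected to the end.

An additional preparation in air would offer this project nothing. Revisit the choice only if you move to a strain that makes FdhF and want to examine how it binds.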